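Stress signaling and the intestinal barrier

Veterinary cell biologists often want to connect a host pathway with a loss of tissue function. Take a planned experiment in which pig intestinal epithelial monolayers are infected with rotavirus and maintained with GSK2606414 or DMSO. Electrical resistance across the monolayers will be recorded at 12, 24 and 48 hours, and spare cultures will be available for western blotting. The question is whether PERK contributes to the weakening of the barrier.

An inhibitor that looks selective early in an infection need not remain so. In Zika-infected human lung epithelial cells, GSK2606414 blocks PERK phosphorylation and, from about two days, also partially lowers IRE1α phosphorylation. The customary early or PERK-only blot misses this. Selectivity in rotavirus-infected pig cells is an open question, so the most useful control is a blot of both sensors at the last resistance reading.

Prepare infected and mock monolayers, each with drug or DMSO, starting at 1 μM drug. Confirm viability and collect lysates at every reading in 4% SDS, 125 mM Tris pH 6.8, with protease and phosphatase inhibitors. Perform three independent repeats.

Run the 48-hour lysates first, probing for PERK, phospho-IRE1α and total IRE1α. Judge PERK phosphorylation by its band shift. From low exposures, divide phospho-IRE1α by total IRE1α, and divide again by the same ratio in the time-matched DMSO mock. Then compare drug with vehicle.

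Do not replace the sensors with ATF4 or spliced XBP1. In Zika-infected lung cells, both markers fade without any drug while the sensors remain phosphorylated, so a faint late signal is no proof of inhibition.

If phospho-IRE1α falls, blot the earlier lysates to locate the onset, and try the drug in PERK-null cells. Such a fall could be off target or could mean that PERK helps sustain IRE1α phosphorylation, and a drug-induced drop without PERK indicates the former. Blotting exposes the confound without removing it, so resistance changes at affected times must be reported as effects of a treatment that lowers phosphorylation of both sensors.

The result to look for is loss of the PERK shift with an unchanged IRE1α ratio, which makes this confound unlikely at that time. With that result at 48 hours, attribute the 48-hour resistance difference to PERK and present the blots beside it.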